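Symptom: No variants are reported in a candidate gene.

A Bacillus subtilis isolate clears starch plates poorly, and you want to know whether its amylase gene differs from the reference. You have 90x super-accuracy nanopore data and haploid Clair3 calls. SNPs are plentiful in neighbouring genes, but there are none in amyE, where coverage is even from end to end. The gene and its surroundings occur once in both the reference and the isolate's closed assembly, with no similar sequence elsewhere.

Most people would first confirm coverage and then read the empty result as a match, and here that is correct. Silence from a caller becomes untrustworthy in a long, variant-dense repeat, where reads from another copy can dilute a real allele without disturbing depth. This locus occurs only once in both genomes, so no second copy exists to supply such reads. Clair3 usually handles closely spaced SNPs well in unique sequence. Report that amyE matches the reference, and look elsewhere for the weak starch clearing, for example in regulation or secretion.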